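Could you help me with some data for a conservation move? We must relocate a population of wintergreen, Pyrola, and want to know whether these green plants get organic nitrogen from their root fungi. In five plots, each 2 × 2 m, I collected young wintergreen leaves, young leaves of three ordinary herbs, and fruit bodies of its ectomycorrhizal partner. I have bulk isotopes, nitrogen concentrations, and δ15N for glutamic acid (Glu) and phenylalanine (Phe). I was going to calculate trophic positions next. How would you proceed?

Please do not base the decision on trophic position. That calculation assumes Phe passes unchanged from food to consumer. In fungus-fed plants, Phe can end up some 10–20‰ above the fungus while Glu barely shifts, so they score around 1 or lower, much like autotrophs.

1. Within each plot, subtract the herbs' mean Glu δ15N from the wintergreen's. Do the same for Phe. Ask whether both enrichments stand clear of the scatter among herbs.
2. Subtract the fruit body values from the wintergreen values, again one amino acid at a time.
3. Count uptake as supported if both amino acids exceed the herbs and Phe exceeds the fungus by more than Glu does.
4. Confirm that the fungus scores about 2–3 on (Glu − Phe + 8.4)/7.6 + 1, and see whether your bulk measurements agree with your conclusion.

This approach is preliminary in green plants, and you would need tracers to prove transfer. Inorganic uptake can dilute the signal, so a weak result would not show that the fungus is dispensable. Nor would a strong one measure dependence or demonstrate carbon gain.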